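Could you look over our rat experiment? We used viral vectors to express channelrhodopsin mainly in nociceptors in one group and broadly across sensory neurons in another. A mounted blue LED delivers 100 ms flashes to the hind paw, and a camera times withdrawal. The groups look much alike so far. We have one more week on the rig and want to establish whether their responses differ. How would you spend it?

Spend it varying the light's time course. A flash synchronizes afferent firing, and groups that respond alike to it can separate when light rises slowly.

Program I(t) = Imax × t/15, with t in seconds, ending at withdrawal or 15 s. As a starting point, pilot Imax so the faster group withdraws after 1–2 s, then fix it for everyone. Give each rat at least seven ramps, counterbalanced with flashes and at least two minutes apart.

Calculate every rat's median ramp latency and coefficient of variation (SD/mean), and compare both between groups with the rat as the unit. An animal that alternates between prompt and very late withdrawals can have an ordinary median. Plot cumulative latencies for each waveform, keeping nonresponses as censored at 15 s and reporting their frequency.

Check that paws stayed illuminated, and give opsin-negative rats the full ramp to exclude heating. The evidence is limited and comes from mice, so your own comparison must show whether it carries over. Opsin desensitization may also affect late responses.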